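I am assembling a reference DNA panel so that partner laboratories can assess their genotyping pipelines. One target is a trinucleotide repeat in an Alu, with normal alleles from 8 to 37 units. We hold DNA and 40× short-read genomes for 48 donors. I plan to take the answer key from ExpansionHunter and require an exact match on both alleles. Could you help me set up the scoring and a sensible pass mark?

Establish the key before choosing a pass mark, or you may fail laboratories for being right. In this sequence context, short-read calls can disagree with long-read amplicons for most donors with longer normal alleles. Those alleles fit in a read, but well-anchored spanning reads are scarce.

Use SNP haplotypes from the genomes to make sure likely long-allele carriers are well represented. For all 48 donors, amplify from unique flanks, record gel sizes, and collect about 3,000 nanopore reads through the repeat. Call them in TRGT with shared boundaries, reviewing reads for stutter and loss of the longer allele.

That still is not a benchmark. Basecalling can shift counts at some repeats by a few units despite high depth, and the offset for your repeat and chemistry is unknown. Fix one model for every donor, and validate a subset covering the length range by capillary fragment analysis.

Then score exact agreement on both alleles, missed alleles, and signed error by length. Assess long-allele carriers separately so that easy genotypes cannot conceal failures.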